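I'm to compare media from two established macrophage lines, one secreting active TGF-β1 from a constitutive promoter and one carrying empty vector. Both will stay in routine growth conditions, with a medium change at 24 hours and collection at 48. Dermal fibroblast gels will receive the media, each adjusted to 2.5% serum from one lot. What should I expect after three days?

Serum is the obvious worry, since it drives compaction, but both arms get the same amount and lot.

I pause longer over discarding the first day's medium. When a stimulus provokes a brief response, collecting afterwards can miss it. Freshly polarised M1 macrophages lose their early cytokine burst that way, and the subsets can look alike on gels unless the early factors are measured and rebuilt.

That requires a triggered peak, however, and nothing is being triggered here. The promoter runs continuously, so the cells will supply the fresh medium with TGF-β1 just as they did the old.

Active TGF-β1 promotes fibroblast contraction, so I expect smaller gels with the expressing line, provided it makes enough. I'll change the medium, collect at 48 hours and apply it as planned.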